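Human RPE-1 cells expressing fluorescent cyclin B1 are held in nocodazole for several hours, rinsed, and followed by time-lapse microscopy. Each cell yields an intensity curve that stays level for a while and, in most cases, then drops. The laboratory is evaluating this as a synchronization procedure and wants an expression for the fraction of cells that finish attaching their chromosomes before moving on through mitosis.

Begin with what generates a drop. APC/C becomes active either after checkpoint signalling ends or despite continued signalling, which is slippage. Let D be the fraction of cells that fully degrade cyclin, and s the share of those that slip. The fraction exiting with a satisfied checkpoint is

R = D(1 − s).

Counting drops therefore inflates R by 1/(1 − s), and cyclin curves cannot supply s.

Rinsing does not make s zero. Reattachment takes time, and yeast modelling suggests that inhibition weakens as unattached kinetochores dwindle, letting fluctuations activate APC/C early. In budding yeast after long arrests, s can exceed one half, more than doubling the apparent R. That size is not established for human cells, so measure it.

Film tagged Mad2 with cyclin B1 and locate each sustained decline. At its onset, take the cell's maximum in a deconvolved, maximum-projected, Laplacian-of-Gaussian-filtered Mad2 image. The yeast cutoff is 1.1 times the highest G1 value, which you should validate against untreated metaphase cells and vary. The share of complete degraders above the cutoff estimates s, with Mad2 standing in for attachment.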